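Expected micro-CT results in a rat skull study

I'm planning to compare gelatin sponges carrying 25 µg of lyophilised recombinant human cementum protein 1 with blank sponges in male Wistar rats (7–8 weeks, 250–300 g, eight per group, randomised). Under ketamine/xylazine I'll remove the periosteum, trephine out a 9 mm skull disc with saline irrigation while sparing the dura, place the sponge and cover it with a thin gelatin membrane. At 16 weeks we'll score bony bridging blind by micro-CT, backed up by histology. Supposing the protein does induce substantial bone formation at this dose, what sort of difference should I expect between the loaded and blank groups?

The size of the difference depends mostly on how much the blank defects heal unaided, so I start there. Rats of 7 to 8 weeks are still growing, and the spared dura can form bone, which might narrow the gap over 16 weeks. To hide a substantial effect, though, the controls would have to close much of the opening. A 9 mm defect covers about 64 mm² and exceeds the usual 8 mm critical size, and the periosteum is gone. Even a full millimetre of ingrowth all round would cover only about 40% and leave a 7 mm hole. Gelatin resorbs within weeks and has little bone-inducing activity, so I don't expect the sponge or membrane to change that.

I also wonder whether micro-CT could mistake mineral deposits for bone, since cementum protein 1 can promote calcium phosphate nucleation. But the carrier starts out radiolucent, 25 µg of protein adds no meaningful density, and deposits would have to form a continuous sheet to imitate bridging. The planned histology would distinguish that from vascularised bone containing osteocytes, so this is a minor concern.

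If the protein works as supposed, I expect a large, clear advantage for the loaded sponges. Blank defects should stay open, with fibrous tissue centrally, a rim of new bone and perhaps a few islands, covering roughly 10 to 30% of the area. Loaded defects should show bone extending into the centre, with partial or complete bridging in most animals and perhaps 60 to 90% coverage, although the new plate may be thinner than native skull. Those percentages are rough estimates, but a difference of that order should be readily visible with eight rats per group.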